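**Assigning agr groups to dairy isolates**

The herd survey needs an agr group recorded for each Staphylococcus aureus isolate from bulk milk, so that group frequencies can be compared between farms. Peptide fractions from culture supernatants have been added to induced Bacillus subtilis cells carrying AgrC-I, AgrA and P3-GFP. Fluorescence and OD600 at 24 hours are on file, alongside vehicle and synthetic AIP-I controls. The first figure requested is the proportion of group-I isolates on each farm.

1. **Do not count every bright well as group I.** Although AIP-III inhibits AgrC-I natively, it can evoke about 70% of the cognate response in B. subtilis. Group-III isolates could therefore inflate the count.
2. **Run synthetic AIP-I, AIP-II and AIP-III standards.** Express blank-corrected fluorescence per OD600 as (sample − vehicle)/(saturating AIP-I − vehicle), preserving negatives. At unknown concentrations, dilute AIP-I and plentiful AIP-III can score alike.
3. **Compare uninduced and induced vehicle wells.** Unstimulated AgrA can restrict the usable range to around twofold. If so, check an AgrA-only strain, reduce the inducer, and reassess growth and the standards.
4. **Titrate each fraction alone and with AIP-I.** Stimulation alone combined with suppression in the mixture indicates partial agonism and argues against group I. Pilot this on isolates of known group, because fractions may behave differently from pure peptides.
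5. **Confirm assignments before calculating farm proportions.** Use S. aureus reporters for the direction of effect and agr typing PCR for the group. A whole-operon B. subtilis strain is unsuitable, as AIP-III may not inhibit it either.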